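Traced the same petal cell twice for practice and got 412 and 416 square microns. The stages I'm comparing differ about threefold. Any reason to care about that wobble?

No, that's good tracing. Four square microns is about 1 percent of the cell's area, which is what you'd expect from placing the outline slightly differently, and it's negligible beside a threefold difference.

Variation between cells and between petals will be much larger, so put your effort into sampling. Use the same region and surface of the petal at each stage, since cell size and shape change from base to tip. Around 20 to 30 cells per petal from five or six plants per stage is a sensible start, with each plant counted as one replicate. Keep following the middle of the wall, check the scale if you change objectives between stages, and carry on.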